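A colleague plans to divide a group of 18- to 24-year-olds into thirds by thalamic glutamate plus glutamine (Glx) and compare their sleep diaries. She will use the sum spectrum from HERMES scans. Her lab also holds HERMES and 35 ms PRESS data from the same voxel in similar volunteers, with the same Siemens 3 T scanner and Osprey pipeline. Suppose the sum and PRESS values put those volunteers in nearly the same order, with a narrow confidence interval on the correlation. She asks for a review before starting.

Confirm that the paired data match the new project in scanner, region, population and pipeline. Here they match on all four, and that settles the review.

The reason for asking is that, in adolescents and young adults, HERMES Glx from the anterior cingulate or thalamus does not reliably rank people as short-echo-time PRESS does on Siemens 3 T scanners with Osprey fitting. That applies to both the sum and the GABA difference spectrum. Where the order disagrees, rescaling cannot help, because it moves nobody up or down the list. The default is therefore to acquire PRESS as the primary measure.

However, results differ between labs, so each should check the Spearman correlation and its confidence interval in its own same-voxel paired scans. Hers show strong, precisely estimated agreement for the very estimate she intends to use. That supports ranking, though not treating the numbers as PRESS concentrations, and dividing people into thirds needs only ranks. She should keep the pipeline as it is and form her three groups from the sum spectrum as planned.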